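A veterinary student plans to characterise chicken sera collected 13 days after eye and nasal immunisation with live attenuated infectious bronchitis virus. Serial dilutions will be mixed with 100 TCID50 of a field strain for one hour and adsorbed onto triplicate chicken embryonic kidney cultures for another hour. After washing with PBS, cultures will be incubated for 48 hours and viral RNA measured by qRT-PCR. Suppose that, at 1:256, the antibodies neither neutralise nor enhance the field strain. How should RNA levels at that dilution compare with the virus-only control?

With antibody effects excluded, any difference must come from something else that the serum brings or from the handling. The first candidate is the live vaccine, since residual virus or RNA could be detected by a PCR that does not distinguish the strains. However, attenuated bronchitis virus replicates mainly in the respiratory mucosa, and little if any is expected in blood at day 13. Whatever remained would be diluted 256-fold and mostly removed by the PBS wash. Free RNA cannot multiply, whereas 100 TCID50 of a strain that grows in these cells should increase by several orders of magnitude in 48 hours. To compete, the serum would need to contain thousands of infectious units per millilitre before dilution, which is implausible here.

The rest of the serum could also act on the virus. Complement, if not heat-inactivated, and nonspecific inhibitors such as lectins can reduce infectivity in concentrated serum, but should contribute little at about 0.4%. In the other direction, the roughly 0.15 mg/mL of serum protein could protect a dilute enveloped virus against decay and adsorption to the tube. This could matter if the control were held in bare saline, but one hour in ordinary culture medium should produce only a small difference, and a shared protein-containing diluent removes it. The wash treats both groups alike and leaves too little serum to affect cell growth or inhibit the PCR after extraction.

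RNA at 1:256 should therefore be essentially the same as in the virus-only control, giving a ratio near one and a Ct difference near zero, with ordinary scatter of roughly one cycle. Both should lie far above uninfected cultures. The comparison is sound as planned, with the same diluent and incubation used for both.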